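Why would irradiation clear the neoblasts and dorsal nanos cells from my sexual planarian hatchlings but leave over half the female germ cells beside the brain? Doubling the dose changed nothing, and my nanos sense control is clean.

The survivors probably aren't germ cells. In new hatchlings, over half the nanos cells beside the brain normally lack the germ cell and neoblast marker piwi-1, unlike the dorsal ones. Early germ cells are radiosensitive, so a fraction unaffected by doubling the dose suggests a nondividing population. In order, I'd consider:

1. They are nanos-expressing somatic cells, possibly neurons. Test by double FISH with pc2 or synapsin.
2. Your antisense probe recognizes another transcript, which a sense control can't exclude. Check with a nonoverlapping nanos probe.
3. They are quiescent or slowly cleared germ cells. These should express piwi-1, and slow clearance would show as falling counts over time.

Start with nanos, piwi-1 and pc2 together in unirradiated siblings and at three and seven days after irradiation. If control neoblasts stain clearly and cells with nanos but no piwi-1 occur in similar numbers throughout, they are very likely a normal somatic population. Then recount germ cells as nanos and piwi-1 double positives. Don't substitute klf4, which misses nearly half the female germ cells in hatchlings.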